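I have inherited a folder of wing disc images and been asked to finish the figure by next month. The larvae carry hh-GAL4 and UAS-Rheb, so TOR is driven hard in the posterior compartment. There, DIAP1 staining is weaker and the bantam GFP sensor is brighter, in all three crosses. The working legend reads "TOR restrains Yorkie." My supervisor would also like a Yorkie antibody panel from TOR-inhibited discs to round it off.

What would justify that legend? High TOR can lower DIAP1 protein and bantam activity with no detectable loss of Yorkie activity. Both oppose apoptosis, so one death-promoting response could take them down together. A fourth cross won't distinguish the causes.

I need transcription. I'll cross in fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 reporter, and compare posterior with anterior, including driver-only controls. Yorkie RNAi will tell me whether each reporter can fall. If the readouts conflict, I'll do Yorkie ChIP at diap1 and bantam, with 150–200 discs per genotype and IgG, unrelated-locus and knockdown controls.

The extra panel needs reporters too. With TOR inhibited, pouch Yorkie becomes more nuclear and less phosphorylated while its binding and output drop. The picture alone would seem to confirm our legend for the wrong reason.

If the reporters hold under Rheb, I'll write "Rheb lowers DIAP1 protein and bantam activity, probably independently of Yorkie." I'll keep "probably," since independence rests on limited negative evidence and the mechanism is unknown.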